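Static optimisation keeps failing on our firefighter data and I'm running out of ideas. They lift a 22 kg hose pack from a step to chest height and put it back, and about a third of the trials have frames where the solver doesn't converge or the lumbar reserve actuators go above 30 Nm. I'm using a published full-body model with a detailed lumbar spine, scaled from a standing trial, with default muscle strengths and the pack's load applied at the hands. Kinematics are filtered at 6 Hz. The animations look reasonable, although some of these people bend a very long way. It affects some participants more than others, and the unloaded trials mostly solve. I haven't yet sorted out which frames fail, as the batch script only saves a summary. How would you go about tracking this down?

My best bet is that the model is too weak in deep flexion. Default strengths often fall short of a firefighter's, and a deep bend can reduce extensor moment arms and push fibres beyond their useful length. That would fit both the participant differences and the unloaded trials mostly solving.

First get the frames. Rerun three bad trials and a good one, saving activations, reserves and solver status, with reserves large enough for every frame to solve but still costly to use. Plot these against lumbar flexion, inverse dynamics moments and pack contact times.

If the extensors saturate while moments are smooth and plausible, roughly 200 to 300 Nm, rerun with maximum isometric forces multiplied by 1.5. If that clears it, adopt a justified strength scaling for everyone, keeping specific tension within the published range. If trouble persists at the deepest angles, plot fibre lengths and moment arms against flexion. Abrupt jumps mean wrapping surfaces need adjusting, while overlong fibres call for checking optimal fibre and tendon slack lengths. Check also that pelvic marker errors aren't assigning hip flexion to the spine, which can look fine in an animation. OpenSim's standard static optimisation omits passive muscle force, so if you use it, deep bends may need passive lumbar stiffness added.

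If failures cluster at pickup and set-down, suspect the load before changing strengths. It should total about 216 N plus inertia across both hands, and ramp on and off as the step releases and takes the pack. Forces modelled from pack mass can apply full weight while the step still carries some, inflating lumbar peaks even when the curves look smooth. Evidence on this is mixed, so check against measured hand forces or, if you have ground reactions, the vertical pelvis residual. Its peak should stay below 5% of peak net external force, and an average can hide a spike. If moments spike elsewhere, look for marker dropouts or coordinates hitting their limits.

See which reserves are working, too. Flexion-extension points to the causes above, whereas twisting or side bending suggests uneven hand loads or poorly tracked spinal rotations.

If deep flexion remains unsolvable, use a model validated for lifting or report net moments for those trials. Don't simply drop failed frames, as they probably contain your peak loads.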